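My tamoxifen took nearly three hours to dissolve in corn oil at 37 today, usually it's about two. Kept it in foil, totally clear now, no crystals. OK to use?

Yes, go ahead and use it. Three hours at 37°C is well within the normal range, and many protocols shake tamoxifen in corn oil at that temperature overnight. The time varies with clump size, volume and mixing, and a clear solution kept in foil is just what you want. Give your usual dose.

If you aren't using it all today, keep it dark at 4°C and use it within about a week, or freeze aliquots at -20°C. Warm stored solution and check that it is still clear before drawing it up, since crystals can form in the cold.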